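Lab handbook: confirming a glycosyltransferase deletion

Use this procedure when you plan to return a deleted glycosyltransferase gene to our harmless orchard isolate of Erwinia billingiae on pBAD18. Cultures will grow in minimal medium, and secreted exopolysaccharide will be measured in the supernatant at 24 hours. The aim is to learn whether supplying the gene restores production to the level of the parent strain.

1. Prepare the mutant carrying the gene, the mutant carrying empty pBAD18, and a wild-type reference. The empty-vector mutant is the negative control. An uninduced construct cannot fill that role, because it can restore secretion fully, probably through promoter leakage.

2. Use glycerol as the carbon source. Glucose represses the promoter and must be left out.

3. Grow independent replicates with no arabinose and with 0.2% (w/v), and treat both as tests of rescue. This step matters most. With the putative glycosyltransferase EAMY_2231 of Erwinia amylovora, sampled at a fixed time in minimal medium, the uninduced plasmid restores secretion while induction leaves it near the mutant level. Our genes may behave differently, but reading only induced cultures risks discarding a correct one.

4. Compare each culture with the empty-vector mutant in the same medium. Reproducible rescue without arabinose counts as complementation even if induction abolishes it, since the insert is what distinguishes the two strains.

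5. Keep both conditions for any other phenotype, because traits differ in their needs. For EAMY_2231, lipopolysaccharide banding returns either way, whereas binding by some phages requires induction.

6. If induced rescue is poor, grow the wild type with the gene and with empty vector under both conditions. Measure growth and polysaccharide per cell density. If the induced gene lowers either relative to induced empty vector, failed induced rescue cannot reject the gene. This reveals harm, but does not tell you whether surplus enzyme disrupts synthesis or delayed cells have simply secreted less by harvest.

7. If neither condition rescues, record the gene as undecided and try intermediate arabinose doses or its native promoter, since you have tested only two expression levels.

8. Otherwise, adopt whichever condition rescues, whether or not step 6 shows harm. When secretion returns without arabinose and falls with it, record successful complementation and run that assay without arabinose.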